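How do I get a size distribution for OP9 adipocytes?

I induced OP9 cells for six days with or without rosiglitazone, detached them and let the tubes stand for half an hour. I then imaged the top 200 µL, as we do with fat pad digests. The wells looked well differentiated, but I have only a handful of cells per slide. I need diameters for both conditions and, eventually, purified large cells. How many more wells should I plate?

You probably have enough already, at the bottom of the tube. Six-day OP9 cultures may never form a floating layer. Expect a pellet spanning all stages, roughly 7–40 µm, including plenty of cells over 35 µm.

Looking fatty does not guarantee buoyancy. Density is about 0.91f + 1.06(1 − f) g/mL, where f is the sum of cubed droplet diameters divided by the cubed cell diameter. Floating in buffer takes f above roughly 0.4, although this is untested as the explanation for OP9. Adipocytes from C3H10T1/2, human marrow stromal and mouse ear mesenchymal cultures can float, and the difference is unexplained.

Do this for each condition:

1. Mix the suspension and reserve some unspun.
2. Centrifuge the remainder gently. Keep everything, and search the surface, supernatant and pellet for lipid-rich cells with nuclei.
3. Compare pellet counts and diameters with the reserved sample, especially beyond 30 µm. If large cells are lacking, search the upper fractions and look for free oil from broken cells.
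4. Score maturity by size and droplet appearance together, since a fifth to over half of small cells may take up lipid dye.
5. To purify, harvest and wash any floating layer. For pelleted cells or defined sizes, use gentle size separation. A fluorescence sorter can cost you half the large cells at 10 psi and nearly all above 30 µm at 20 psi. With deterministic lateral displacement, where micropillars deflect large cells sideways, expect to lose under a tenth.
6. Calibrate the array on your cells. For OP9, 42 µm gaps and a one-fifteenth row shift cut at about 19 µm. Stir and filter the input, then spin gently to undo the roughly fortyfold dilution.

Support for pelleting is only qualitative, so rely on step 3 to judge recovery, and repeat it if you induce for longer or use denser medium.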